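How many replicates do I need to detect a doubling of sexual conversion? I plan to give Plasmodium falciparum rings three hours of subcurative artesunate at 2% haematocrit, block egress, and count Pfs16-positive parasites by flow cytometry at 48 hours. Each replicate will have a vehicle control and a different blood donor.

**Best answer:** Settle the endpoint first, because yours is read before the cells' fate is clear, and early counts include eventual failures. Bacteria with damaging edits in essential genes likewise linger in pooled libraries, probably on spare enzyme capacity, so prompt sequencing makes the edits look tolerated.

Your equivalent would be stained parasites that never develop, and replication would only make that false induction more convincing. Limited evidence shows that dihydroartemisinin can raise same-cycle Pfs16 positivity in treated rings without detectably adding gametocytes. Artesunate breaks down to dihydroartemisinin, so I would suspect it too.

Run a pilot with both readouts. For morphology, add N-acetylglucosamine after washout, then divide day-4 gametocytaemia, counting only unmistakable forms, by each arm's day-1 parasitaemia. Calculate your replicate number from the variation in that measure, and regard a doubling confined to Pfs16 as unconfirmed.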